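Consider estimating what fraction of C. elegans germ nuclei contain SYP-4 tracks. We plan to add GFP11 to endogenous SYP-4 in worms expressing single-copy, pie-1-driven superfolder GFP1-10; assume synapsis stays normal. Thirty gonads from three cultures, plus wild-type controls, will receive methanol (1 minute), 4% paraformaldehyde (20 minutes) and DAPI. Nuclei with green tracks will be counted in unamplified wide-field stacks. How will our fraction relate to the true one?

Your fraction should be close to the true one, with perhaps a slight undercount among nuclei that are just beginning or finishing synapsis, where tracks are short or faint.

Could unpartnered GFP1-10 glow enough to hide tracks or imitate them? It lacks the eleventh strand, which completes the barrel and supplies a glutamate needed for efficient chromophore formation, so it is essentially dark. Any residual signal from a single-copy transgene would also be diffuse, since the fragment has no reason to line up between chromosomes. To change your count, that haze would have to rival SYP-4, which is packed in many copies along each synaptonemal complex.

The reconstituted GFP should survive a minute of methanol followed by paraformaldehyde well enough for direct imaging, and the wild-type gonads will show the level of autofluorescence. Expect clear green threads between paired chromosomes in nearly all pachytene nuclei and none in the mitotic zone, with the overall fraction reflecting how much of the germline is synapsed.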